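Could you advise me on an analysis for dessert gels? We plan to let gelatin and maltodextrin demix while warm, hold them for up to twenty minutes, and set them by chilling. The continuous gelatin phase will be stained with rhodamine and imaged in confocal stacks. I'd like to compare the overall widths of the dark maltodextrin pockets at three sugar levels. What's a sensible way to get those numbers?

Think first about how the computer will find a pocket's edge. If any stained patch will do, unrelated patches become edges too. Microbiologists meet a similar problem when bacterial cultures attacked by viruses form loose clumps: software that accepts every dark shape reports biofilm even in strains incapable of making it.

Your pockets might capture little spheres of gelatin as they grow. This occurs with matrix droplets in some other demixing hydrogels, although for your recipe it's only a suspicion. A distance transform would measure to those spheres and understate the width, however accurate the segmentation. If trapping varied with sugar, you could mistake it for an effect of sugar on pocket size.

To settle it, scroll through pocket interiors at each sugar level, starting with the longest hold. If they're empty, use the transform directly. Otherwise, find gelatin components completely enclosed by maltodextrin in 3D, since a real strand can look detached in a single slice. Assign them to the pocket in a duplicate mask, and run the transform on that, for every recipe. Finally, measure some pockets by hand, straight across any spheres. The corrected values should follow these, allowing for whatever offset the two methods show in droplet-free stacks.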